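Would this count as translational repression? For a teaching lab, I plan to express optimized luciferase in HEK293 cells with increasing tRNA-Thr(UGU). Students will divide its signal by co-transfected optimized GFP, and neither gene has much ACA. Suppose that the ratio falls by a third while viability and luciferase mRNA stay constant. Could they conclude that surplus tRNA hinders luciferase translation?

Toxicity is the obvious objection, but you stipulate unchanged viability. The weak point is assigning a ratio's movement to its numerator when the benchmark is treated too. A shifting benchmark can manufacture an effect. Collagen fibrils exposed to methylglyoxal, for instance, seem unusually extensible largely because their starting spacing has shrunk.

Your benchmark is GFP. If it rose by half while luciferase stayed put, the ratio would drop by exactly a third, and the class would report repression where none existed.

That is a real prospect, because extra tRNA-Thr(UGU) raises optimized GFP in HEK293 cells, where this tRNA is scarce. Having almost no matching codons doesn't make a reporter neutral. Have students assay total protein in each lysate, divide luciferase and GFP by it separately, and plot both relative to zero dose. Include GFP wells without luciferase and pool independent transfections. They should consider repression only if luciferase per total protein itself falls.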